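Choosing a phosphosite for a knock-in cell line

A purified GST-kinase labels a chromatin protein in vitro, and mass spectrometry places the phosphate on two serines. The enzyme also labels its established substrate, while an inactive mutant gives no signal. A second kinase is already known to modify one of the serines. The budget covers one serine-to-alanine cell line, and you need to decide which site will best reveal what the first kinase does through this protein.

Before choosing, establish that either serine is phosphorylated once GST is gone. Picking the stronger site could commit months to a reaction peculiar to the fusion preparation. Such preparations can accept extra substrates while acting normally on established ones, perhaps through altered conformation or a copurifying factor. An inactive mutant loses both kinds of activity, and other reports using the fusion may have the same problem.

1. Divide one enzyme batch. Cleave GST from one portion, remove the tag and protease, and mock-treat the other. Verify cleavage and integrity on a stained gel.
2. Obtain a His- or FLAG-tagged version, ideally also one from a different host.
3. Run every form against the chromatin protein and the established substrate, with matched molar concentrations, times and exposures. Follow each serine separately, since total labelling could conceal the loss of one site.
4. Titrate to find the linear range. For each form, calculate (candidate signal minus background) / (established substrate signal minus background).
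5. Titrate the second kinase alongside to compare efficiency at the shared serine. Also test the protein in its native complex.

A site whose ratio holds across forms, with no signal from the inactive mutant, is a direct in vitro target. Favour one that is also modified efficiently in the native complex. If cleavage eliminates a site's signal while sparing the established substrate, that signal depends on the tagged preparation and is a poor basis for a knock-in. If both substrates lose signal, suspect enzyme damage and repeat.

Evidence for this tag effect comes from a single kinase, so its frequency is unknown. A blank result also depends on the assay, and a more sensitive readout or another substrate form may reveal weak activity. Even a site that passes still needs its dependence on the kinase tested in cells.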